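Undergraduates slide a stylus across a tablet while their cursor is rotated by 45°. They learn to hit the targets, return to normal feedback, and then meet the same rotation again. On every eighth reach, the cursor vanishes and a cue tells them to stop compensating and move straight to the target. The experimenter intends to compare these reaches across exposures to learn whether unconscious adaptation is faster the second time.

The cued reaches demand an abrupt switch out of a strategy that will be much larger early in relearning.

**1. Why does that matter?**

Switching sometimes fails, so Δprobe ≈ Δimplicit + λ × Δaim, where λ is the fraction of aiming retained. If aiming grows by 20° and λ is 0.15, probes gain 3° without any implicit improvement. Such leakage is inferred from disagreement between methods, so check whether the gain vanishes once performance converges.

**2. What should replace those reaches?**

Collect an aim report before every reach in both exposures, with students always trying to hit the target. Implicit adaptation is hand angle minus reported aim. Finish each exposure with about ten no-feedback cycles aimed at the target, after equal pauses.

**3. Would weaker relearning show an effect of the earlier rotation?**

It would not by itself. Washout needs at least as many normal-feedback cycles as learning did, and that feedback suppresses later adaptation. Compare relearning with a control group meeting the rotation for the first time after matched normal-feedback practice.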